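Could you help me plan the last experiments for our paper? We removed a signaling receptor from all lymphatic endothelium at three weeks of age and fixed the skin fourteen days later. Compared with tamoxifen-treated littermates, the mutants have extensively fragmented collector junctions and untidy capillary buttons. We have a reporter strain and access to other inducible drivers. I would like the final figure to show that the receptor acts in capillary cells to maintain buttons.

Images like yours can arise in two ways. Capillaries may need the receptor, or their buttons may deteriorate because the collectors receiving their lymph are damaged. The latter can happen within two weeks in otherwise unchallenged mice, and deleting everywhere cannot separate the two.

Your priority is to damage collectors while sparing capillaries. Try Pdgfb-CreERT2, verifying its pattern with the reporter at your induction age. Distinguish vessels by valves and blind ends, as mutant collectors may express LYVE1. Quantify button length, spacing and orientation for each animal against treated littermates. Do not use the mutants' spared capillaries as your normal reference.

If unrecombined capillaries are abnormal, check that collector damage precedes the change and that tracer clears poorly. Flow is only a suspected cause, and the evidence comes from juvenile ear images. If capillaries remain normal despite equally severe collector damage, an indirect effect is less likely.

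For the figure you want, show that buttons fail after sparse or capillary-restricted deletion while the collectors stay healthy.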